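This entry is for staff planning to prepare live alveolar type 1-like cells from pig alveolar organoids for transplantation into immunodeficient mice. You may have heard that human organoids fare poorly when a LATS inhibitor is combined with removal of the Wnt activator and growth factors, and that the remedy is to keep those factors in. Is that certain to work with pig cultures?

No, although it is the sensible place to begin.

1. Add the inhibitor to complete medium. In adult human organoids this induces AGER and preserves growth, while withdrawal plus inhibitor gives small, vacuolated structures.
2. Stain an extra dome for AGER, because pig cells could respond differently.
3. Follow digestion under the microscope, since either medium can call for as long as 30 minutes.
4. Anticipate a mixture, as recovered human cells are predominantly transitional.
5. Count live AGER-positive cells per dome, and schedule the mice only when that count supports the dose.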